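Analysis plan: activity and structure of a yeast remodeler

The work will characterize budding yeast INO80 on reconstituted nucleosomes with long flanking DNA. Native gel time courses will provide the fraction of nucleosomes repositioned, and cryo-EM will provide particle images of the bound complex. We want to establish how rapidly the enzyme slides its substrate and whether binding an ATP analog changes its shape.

Both aims require yeast histones. On the conventional Xenopus substrate, sliding is about one fiftieth as fast at 10°C, and the complex looks unaltered by ADP/BeFx. On yeast nucleosomes, that analog closes the ATPase lobes, and most particles lose density for the Arp8 module. The conventional choice would therefore give a low rate and a false impression that nothing responds.

1. Reconstitute nucleosomes on 601 DNA with an 80 bp flank, using yeast H2A, H2B and H3 together with Xenopus H4. This H4 costs little, as rates stay within twofold of the all-yeast value. Omit neither the yeast dimer nor yeast H3, which are each worth about sevenfold.

2. Use this composition for both aims. Normal flank sensing will not qualify a Xenopus batch as a stand-in, because either kind of nucleosome slows about a hundredfold when the flank is cut to 40 bp.

3. Set up single-turnover reactions containing 40 nM enzyme and 10 nM nucleosomes, alongside controls lacking ATP.

4. Slow the reaction by cooling to 10°C or by reducing ATP from 1 mM to 80 µM. Otherwise, at 30°C, it is nearly complete within seconds. Apply the same conditions to all samples being compared.

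5. Quench timed aliquots, resolve them on native gels, and calculate the shifted fraction in each lane. Fit it to A × (1 − exp(−kt)), where A is the plateau and k is the observed rate constant.

6. Freeze grids with no nucleotide and with ADP/BeFx, and process the two datasets in the same way.

7. Retain well-resolved particles that lack Arp8 density. Removing them as damaged would erase part of the response.

8. Report k, the state of the ATPase lobes in each dataset, and the share of good particles without Arp8 density in each.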